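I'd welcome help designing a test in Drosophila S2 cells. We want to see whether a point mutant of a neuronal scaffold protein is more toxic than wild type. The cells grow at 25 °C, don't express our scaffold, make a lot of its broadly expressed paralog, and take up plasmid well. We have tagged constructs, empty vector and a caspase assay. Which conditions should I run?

Start from the possibility that your scaffold's job is already filled in these cells. When two related proteins feed one process, putting in more of either may drive that process to a damaging level. Your wild type could then kill alongside the mutant, leading you to decide that the mutation adds nothing. The mechanism is unproven, and for your fly proteins this is just a possibility to check.

Since a resident paralog can obscure a toxic gain of function, run vector, wild type and mutant both with and without its knockdown. In S2 cells you can use double-stranded RNA, with an irrelevant sequence as the control. Choose a region that won't silence your constructs, establish depletion before transfecting, and make sure that vector cells stay healthy. At harvest, blot for the paralog and the tag, and divide caspase and viability readings by those of vector given the same RNA. If depletion spares the wild-type cells while the mutant goes on killing, confirm that with a second, non-overlapping RNA.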